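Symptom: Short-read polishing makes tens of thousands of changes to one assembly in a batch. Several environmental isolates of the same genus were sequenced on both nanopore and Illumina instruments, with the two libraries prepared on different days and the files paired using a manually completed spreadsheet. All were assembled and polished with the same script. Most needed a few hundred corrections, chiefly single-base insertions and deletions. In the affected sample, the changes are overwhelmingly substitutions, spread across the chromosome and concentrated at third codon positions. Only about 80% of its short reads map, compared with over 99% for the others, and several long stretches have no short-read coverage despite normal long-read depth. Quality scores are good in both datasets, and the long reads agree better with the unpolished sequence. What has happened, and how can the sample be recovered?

The short reads almost certainly come from a different, related isolate, probably through a spreadsheet error or a tube swap. Third-position substitutions reflect natural divergence, and the uncovered stretches are regions the other isolate lacks. Discard the polished version, which is now a mixture of both genomes.

To find the right partner, compare every short-read set against every unpolished assembly with Mash, then map the best candidates. The correct pair should give over 99% mapping, coverage across those gaps and only a few hundred corrections. Check the whole batch for a reciprocal swap, although a single affected sample suggests a duplicated entry or a file from outside the batch. Correct the spreadsheet and polish again from the original draft.

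If nothing matches, the wrong culture or DNA probably went into one library. Make a new Illumina library, ideally from the nanopore DNA extraction. Meanwhile, polish with Medaka and label the assembly as nanopore-only, since residual indels may disrupt genes.

Before depositing it, check the freezer stock by Sanger sequencing a locus that distinguishes the two datasets, because the nanopore sample could be the mislabelled one.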